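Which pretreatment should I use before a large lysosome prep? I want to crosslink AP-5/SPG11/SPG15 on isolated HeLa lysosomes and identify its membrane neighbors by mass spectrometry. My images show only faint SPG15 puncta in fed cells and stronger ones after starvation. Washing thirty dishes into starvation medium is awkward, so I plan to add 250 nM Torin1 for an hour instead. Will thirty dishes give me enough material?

Starve the dishes, in staggered batches if necessary, because Torin1 should leave you with less lysosomal complex than untreated cells have. Both treatments silence mTORC1, but starvation releases it from lysosomes while inhibitors trap it there. The trapped kinase may exclude other Rag-dependent proteins, although that explanation is unproven. Within your hour, expect AP-5/SPG11/SPG15 to become mostly cytosolic, and rapamycin would do the same. Before scaling up, blot small fed, starved and Torin1 preps for SPG15 and mTOR relative to LAMP1, then calculate dish numbers from the starved yield.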